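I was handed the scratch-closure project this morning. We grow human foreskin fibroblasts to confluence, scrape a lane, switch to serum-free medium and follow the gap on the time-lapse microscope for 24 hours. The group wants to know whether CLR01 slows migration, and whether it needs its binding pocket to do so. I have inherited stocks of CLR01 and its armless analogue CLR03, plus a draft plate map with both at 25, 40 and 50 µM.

What else could keep a gap open? Sick cells could, so I need to know that my control leaves them healthy. Removing the arms removes binding, but that says nothing about toxicity. Under these conditions CLR03 can reduce viability above 16.7 µM, while CLR01 should be fine through 50 µM. Every control well on this map is therefore in doubt.

Suppose CLR01 leaves a fraction r of normal closure and the damaged control manages a fraction v. Comparing them gives an apparent inhibition of 1 − r/v. If both happened to be 0.7, I would see no difference and dismiss a real effect as nonspecific.

First, I will run a dilution series of each compound on confluent, serum-free monolayers for 24 hours, at 5, 15, 20, 25, 40 and 50 µM. I want nuclear counts as well as MTT, because metabolism can change without cell loss. The 16.7 µM figure is thinly supported, so 25 µM is only suspect until I check.

Second, I will give each compound its own upper limit, deciding now that both measures must stay at 90% of vehicle or better. Until then, CLR03 goes no higher than 16.7 µM.

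Third, I will add both compounds to the map at 5 and 15 µM, provided they pass. These pairs answer the pocket question, which makes this the most important change.

Fourth, I will judge the three original CLR01 doses against vehicle, with viability measured alongside. CLR03 at 15 µM cannot stand in as their match. If only these doses slow closure, I must write that pocket dependence is untested.

Finally, I will confirm that CLR03 wells look like vehicle in cell number and closure. If both drop, I will lower the dose, since dividing by cell count cannot correct for stressed cells crawling differently. A new batch will need a new titration.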